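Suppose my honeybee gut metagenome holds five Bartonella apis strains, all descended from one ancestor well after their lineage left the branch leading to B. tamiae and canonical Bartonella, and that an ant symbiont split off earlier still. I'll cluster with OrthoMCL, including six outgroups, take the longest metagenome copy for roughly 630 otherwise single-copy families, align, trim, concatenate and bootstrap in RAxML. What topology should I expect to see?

Concatenation was developed for individual genomes, and it assumes that the genes in each row share a history relative to the other rows. A metagenome row need not come from one organism. Taking the longest copy could select one strain for the first family and another for the next, producing a mosaic that never existed.

That would change the branching order if the contributing strains occupied different positions relative to the other sampled taxa. Here all five descend from one ancestor well after their lineage separated. Whichever copy is chosen, it traces back through the same B. apis stem and joins the rest of the tree at the same point. Mixing strains, or even assembling chimeras between them, can slightly alter the terminal branch length but leaves the deeper splits intact.

The method also relies on the copies being orthologues. The longest sequence could occasionally be a contaminant, a transferred gene or a misassembly. To overturn roughly 630 families, however, such errors would have to be numerous and favour the same alternative placement. Scattered mistakes in otherwise single-copy families are unlikely to do that, and nothing described suggests a consistent foreign contribution.

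With the tree rooted on the six outgroups, expect the ant symbiont to branch first, followed by a single B. apis tip that is sister to the group containing B. tamiae and canonical Bartonella. In nested form, this is (outgroups, (ant symbiont, (B. apis, (B. tamiae, canonical Bartonella)))). Bootstrap support will probably be high unless an internal branch is very short. The B. apis tip represents the lineage as a whole and says nothing about relationships among its five strains.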